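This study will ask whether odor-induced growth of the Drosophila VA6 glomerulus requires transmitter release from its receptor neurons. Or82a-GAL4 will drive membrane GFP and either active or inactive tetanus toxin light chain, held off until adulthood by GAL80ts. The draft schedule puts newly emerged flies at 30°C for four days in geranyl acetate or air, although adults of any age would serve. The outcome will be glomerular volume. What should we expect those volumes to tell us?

As drafted, the volumes could reflect injury, because even adult-only toxin can damage these axons. Anecdotally, younger flies and warmer induction fare worse. We will therefore hold adults at 17°C for eight days, then induce at 27.5°C during exposure. This schedule is workable but not a proven improvement, and some damage may remain.

We will confirm the block by imaging projection neuron responses, and score axon integrity and raw volume blind in both genotypes. We will adopt the mildest induction that demonstrably blocks output, and attribute lost growth to silencing only if the axons are intact.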